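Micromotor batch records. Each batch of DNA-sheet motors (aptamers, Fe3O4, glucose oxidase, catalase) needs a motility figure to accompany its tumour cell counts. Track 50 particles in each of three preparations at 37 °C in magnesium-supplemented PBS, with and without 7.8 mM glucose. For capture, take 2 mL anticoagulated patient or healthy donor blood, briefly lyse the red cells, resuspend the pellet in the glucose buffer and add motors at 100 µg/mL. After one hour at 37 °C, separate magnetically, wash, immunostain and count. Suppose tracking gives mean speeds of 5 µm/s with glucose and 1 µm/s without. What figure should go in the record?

What matters is whether the motors meet the same conditions in the capture tube as under the microscope. Whole blood would be quite different, but you lyse the red cells, pellet what remains and resuspend it in the tracking buffer, so temperature, fuel and viscosity are closely matched.

I'd first consider carryover. EDTA or citrate can bind the magnesium that holds DNA sheets together, and plasma brings nucleases and proteins that coat surfaces. However, these leave with the supernatant, along with the lysis reagent and most of the released haemoglobin and catalase. Blood contains roughly 5 mM EDTA if that is your anticoagulant, and dilution during lysis followed by resuspension should reduce it about a hundredfold or more. That is well below a millimolar magnesium supplement. Washing and immunostaining come after capture, so they cannot affect motility during it.

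The remaining cells also use fuel. Roughly ten million leukocytes would consume around a micromole of glucose per hour or less, against 7.8 µmol in each millilitre, which is too little to matter much. Oxygen is the smaller reserve, at about 0.2 mM, and the oxidase consumes more than catalase returns. Motors could therefore slow during an hour in a still tube. That is a reason to keep volume and mixing consistent and to avoid calling your figure an average over the incubation, but it doesn't undermine a comparison of batches tracked at a fixed time after adding glucose.

I'd record 5 µm/s, described as the mean tracked speed in magnesium-supplemented PBS with 7.8 mM glucose at 37 °C, with the 1 µm/s glucose-free control beside it. Include the spread across the three preparations, the frame interval, the motor concentration and the time since glucose addition. Keep the two speeds separate, because Brownian and propelled motion don't add linearly. No correction for blood is needed.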